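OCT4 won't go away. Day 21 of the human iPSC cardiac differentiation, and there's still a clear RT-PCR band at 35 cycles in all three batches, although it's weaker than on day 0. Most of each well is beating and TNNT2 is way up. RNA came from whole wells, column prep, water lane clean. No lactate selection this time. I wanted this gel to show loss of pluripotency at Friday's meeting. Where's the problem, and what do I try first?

The problem is probably the assay, as your differentiation sounds good. There are three likely contributors.

1. OCT4 has several processed pseudogenes that can give a correctly sized band, even with intron-spanning primers. Column preps carry over genomic DNA, which a water lane won't reveal, and some copies are transcribed. DNase-treat and use OCT4A primers validated to exclude pseudogenes.

2. Thirty-five cycles exaggerates traces. Day 0 will have plateaued, so even a hundredfold drop can look modest. Use qPCR, or compare 25, 28 and 30 cycles.

3. A few undifferentiated cells may remain without lactate selection. If so, NANOG and LIN28A should persist too, and you can restore selection next time.

Today, run no-RT controls beside days 0 and 21 at 28 and 35 cycles, and order the new primers. A no-RT band means DNA contamination. If that lane is clean but the day 21 band disappears with specific primers, you were seeing pseudogene transcripts or another isoform. If it persists, stain a spare well for nuclear OCT4, with iPSCs as the positive control.

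For Friday, I'd show qPCR of OCT4, NANOG, LIN28A and TNNT2 relative to day 0, or the lower-cycle gel with a housekeeping control and the cycle number stated. A steep fall across several markers makes your case without needing an empty lane.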